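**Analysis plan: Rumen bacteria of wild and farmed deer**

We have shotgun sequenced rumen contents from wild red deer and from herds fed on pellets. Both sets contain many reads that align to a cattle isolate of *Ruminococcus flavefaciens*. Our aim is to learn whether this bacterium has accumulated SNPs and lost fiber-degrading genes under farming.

The first task is to determine which species supplied those reads. An unlisted relative maps to the nearest available reference, making a change of species resemble adaptation. In ancient dental calculus, for instance, *Candidatus* Tannerella abscondita maps to *T. forsythia* while lacking prtH and forsylisin, and so resembles a less virulent ancestor. How often this happens in other genera is unknown, so we will check directly.

1. Each animal's reads will be assembled and binned alone. Bins must reach 50% completeness with contamination below 10%, and preferably 90% and 5%.
2. Bins and public genomes from throughout *Ruminococcus* will be grouped at 95% average nucleotide identity. Trees of universal and species-derived markers must support the groups.
3. Each group will supply a reference for competitive mapping and receive its own SNP alignment.
4. We will annotate uniformly, build a pangenome, and verify missing genes by read mapping.

Wild and farmed deer will then be compared within each bacterial species. A contrast that disappears on separation will be reported as a difference in species composition.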